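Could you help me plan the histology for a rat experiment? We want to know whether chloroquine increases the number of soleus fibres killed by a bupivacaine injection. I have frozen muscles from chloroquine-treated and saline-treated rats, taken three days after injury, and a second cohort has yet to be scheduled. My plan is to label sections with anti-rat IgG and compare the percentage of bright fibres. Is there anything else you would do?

I would sort the bright fibres before counting any as dead. IgG enters whenever the sarcolemma becomes permeable, and a fibre may recover from that. If chloroquine makes living fibres leak, your count could exaggerate death by tens of percentage points in the treated rats alone.

1. Schedule the second cohort for about day 6, and include uninjured muscles from both treatments.
2. Label IgG, laminin and nuclei, with H&E and embryonic myosin on neighbouring sections. Avoid rat primary antibodies and use secondaries cross-adsorbed against rat IgG for the other markers. Scan the entire soleus, since leakage can reach well past the lesion.
3. Derive the IgG cutoff and normal size range from each treatment's own uninjured muscles.
4. Classify fibres on coded slides. This is the step that matters most. Call a positive fibre necrotic if infiltrating cells surround or invade it; it will usually be small or misshapen. Call it leaky if it has normal size and shape, peripheral nuclei and no surrounding infiltrate. Normal negative fibres are undamaged. Keep separate tallies of regenerating and ambiguous fibres.
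5. For each rat, calculate 100 × necrotic fibres / all fibres in the section, then the same for leaky fibres.
6. Measure the infiltrated area and the necrotic fibres per square millimetre within it. A higher density could mean more death or slower removal of debris.
7. Inspect the equivalent region at day 6. Full-sized, IgG-negative fibres with peripheral nuclei and dystrophin at the membrane support survival. Small, centrally nucleated fibres with embryonic myosin indicate replacement. IgG disappears either way.

Do not settle doubtful day 3 fibres by cytoplasmic dystrophin, which can occur in both classes. The evidence for widespread survivable leakage is limited and comes from autophagy-attenuated mice, so your rats may differ. If their positive fibres all lie within the infiltrated lesion, your original count will do.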